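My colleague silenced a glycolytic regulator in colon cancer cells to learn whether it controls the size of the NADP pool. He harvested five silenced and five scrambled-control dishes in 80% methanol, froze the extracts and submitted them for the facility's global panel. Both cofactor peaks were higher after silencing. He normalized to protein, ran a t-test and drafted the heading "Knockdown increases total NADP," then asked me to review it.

My review was that the heading must wait, because this workflow can report a rise when the pool has fallen. NADP+ and NADPH are unstable in generic extracts. Silencing could change their survival, perhaps by depleting glutathione, or change their ionization. Matched controls and two agreeing peaks cannot exclude that. The usual size of this bias is not established, so he needs to check his own system. I sent him this plan.

Look through the existing table for nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Take disagreement seriously, but continue even if they fit.

Above all, repeat the harvest, since rerunning the old tubes cannot undo degradation. Seed about five wells per group, with companions for protein and spikes. Aspirate and at once cover the cells with cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid, preferably with isotope-labeled internal standards. Allow about three minutes on ice, then add roughly 9 µL of 15% ammonium bicarbonate for every 100 µL. Do not delay, as NADPH will not survive long in acid. Spin cold and quantify by targeted LC-MS that day against two fresh standard curves, one per form.

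In spare silenced and control wells, use solvent spiked with each cofactor individually. Subtract the unspiked result from the spiked result and divide by the amount added. Watch for one form turning into the other, and accept only an effect much larger than the difference in recovery between groups.

Add the moles of both forms and divide by protein. Graph every replicate, each form, and the fold change with its confidence interval. Write the heading from these validated numbers, mentioning any conflict with the panel.

Should they conflict, see whether overexpression has the opposite effect. Because this regulator may divert glucose into the pentose phosphate pathway, also label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, estimates oxidative pathway flux relative to glycolysis. Present that only as evidence about NADPH production.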